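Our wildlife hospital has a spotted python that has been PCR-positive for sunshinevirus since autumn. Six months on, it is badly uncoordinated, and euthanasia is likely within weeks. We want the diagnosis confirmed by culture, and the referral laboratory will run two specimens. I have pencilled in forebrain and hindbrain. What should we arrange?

In long-standing sunshinevirus infection, lesions do not predict where virus can be recovered. Damaged brain tends to yield nothing, while shedding continues for months. Collect oral-cloacal swabs into buffered saline repeatedly now, freeze portions, and retrieve any older ones. Rank them by qPCR and culture the strongest, after clarifying it and passing it through a 0.45 µm filter. Make pooled liver and kidney your second specimen, and send the brain for histology. This advice rests on limited evidence from carpet pythons, so freeze spare tissues to try if your species behaves differently.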